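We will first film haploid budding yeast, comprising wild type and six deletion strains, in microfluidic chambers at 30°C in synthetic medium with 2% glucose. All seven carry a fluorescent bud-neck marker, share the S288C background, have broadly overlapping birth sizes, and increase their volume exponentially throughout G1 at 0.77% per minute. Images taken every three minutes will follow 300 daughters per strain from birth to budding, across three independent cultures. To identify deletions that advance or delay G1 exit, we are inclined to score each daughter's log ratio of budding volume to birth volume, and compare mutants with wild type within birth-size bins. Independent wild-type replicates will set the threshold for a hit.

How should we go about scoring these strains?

With exponential growth, the natural log of budding volume over birth volume equals the growth rate multiplied by the time from birth to budding. A slower-growing mutant could therefore look as though it exited G1 early, but all seven strains grow at 0.0077 per minute. The score is thus elapsed time on a common scale, and a difference of 0.077 means ten minutes in every strain.

Birth size comes along with that measurement, because small daughters wait longer in G1. A deletion that merely produced smaller daughters would appear delayed in a pooled comparison. Comparing within birth-size bins removes this, and the broad overlap means that few cells will lack wild-type counterparts.

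Next I wonder about errors in reading the images. Three minutes corresponds to about 2.3% growth, and rounding both endpoints to a frame adds a standard deviation of roughly 1.2 minutes per cell, which becomes negligible over hundreds of daughters. Birth volume also appears in both the score and the bin assignment, so segmentation noise will steepen the apparent negative relationship between them. With the same marker, imaging and similar sizes, however, that distortion is largely shared and should cancel between strains. Budding follows Start by a short interval, but it is an appropriate endpoint for the G1 exit being asked about.

Finally, daughters from one culture share their history, so treating all 300 as independent could make day-to-day variation look like a genetic effect. Three independent cultures and a threshold drawn from independent wild-type replicates put the comparison against the relevant variation. None of these concerns leaves a bias likely to create or conceal a meaningful hit.

I am confident that you can go ahead as planned. Score each daughter's log ratio of budding to birth volume, compare mutants with wild type within birth-size bins, and call shifts beyond the wild-type threshold, with lower scores indicating advanced G1 exit and higher scores indicating delay.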